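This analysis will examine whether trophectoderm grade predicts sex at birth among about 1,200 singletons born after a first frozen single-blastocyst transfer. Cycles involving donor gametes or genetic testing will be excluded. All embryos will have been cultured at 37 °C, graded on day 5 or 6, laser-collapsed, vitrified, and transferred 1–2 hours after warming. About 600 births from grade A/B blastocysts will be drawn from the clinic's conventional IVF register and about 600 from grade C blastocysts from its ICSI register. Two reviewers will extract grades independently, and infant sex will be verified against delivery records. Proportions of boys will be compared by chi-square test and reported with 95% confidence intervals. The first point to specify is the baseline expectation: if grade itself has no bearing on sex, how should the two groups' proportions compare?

From the embryo's side, the two groups part company well before grading. An egg in the conventional IVF register sits for hours in its cumulus among sperm that must bind and penetrate the zona. An egg in the ICSI register is stripped, held on a pipette and injected with a sperm chosen by an operator. Chromosomal sex is fixed at that moment, and every A/B embryo here has had the first history while every grade C embryo has had the second. This matters because ICSI is associated with a lower proportion of boys at birth than conventional IVF, whether through sperm selection, the underlying infertility or early survival. The difference is roughly two to five percentage points, comparable to a plausible effect of grade.

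Later, the blastocyst is collapsed, dehydrated in cryoprotectant, vitrified and warmed, and it spends an hour or two re-expanding before transfer. It may then look different from when it was graded, but its sex is unchanged and its grade is already recorded. These steps could separate the groups only through substantial sex-specific loss that differed between them. Since the handling is shared, that is a much weaker concern.

Even if grade has no bearing on sex, the A/B group should therefore be expected to contain somewhat more boys, as a rough estimate 53–54% against 49–50% in the grade C group. With 600 births each, the 95% interval on the difference will be about ±5.7 points, so this offset would often miss significance and could be reversed by chance. It would still bias the estimate towards better grades predicting boys, and no adjustment can remove it when grade and insemination method coincide completely. Both grade categories should be drawn from both registers and compared within method, or the study should be restricted to one method. Only then are equal proportions the appropriate baseline.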